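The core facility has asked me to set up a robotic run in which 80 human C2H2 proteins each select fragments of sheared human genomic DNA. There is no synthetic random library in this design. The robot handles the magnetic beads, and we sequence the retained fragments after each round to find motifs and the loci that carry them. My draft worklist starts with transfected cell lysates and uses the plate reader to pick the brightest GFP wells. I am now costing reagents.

The change that counts most is to fill the protein plate with wheat germ translation reactions. Using genomic fragments and a robot does nothing to remove the dependence on protein source. I would budget for about forty proteins with motifs, where human lysates might leave me with a dozen or so and E. coli-based translation with fewer still. Pairing human DNA with protein from human cells appealed to me, but a native origin is no assurance of selection.

I will therefore cost SP6 constructs with N-terminal eGFP and 5 µL of coupled reaction per well per round. The robot must wash out extract and template before adding genomic DNA.

I am also deleting the brightness ranking. The reader will only flag wells with failed expression, because neither signal strength nor a tidy western predicts which wells will work. Reproducible motif enrichment will decide that.

These yields are ballpark estimates, so my commissioning plate will carry the same constructs from both sources, known binders included. Lysates can have a later rescue run for the wheat germ failures.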